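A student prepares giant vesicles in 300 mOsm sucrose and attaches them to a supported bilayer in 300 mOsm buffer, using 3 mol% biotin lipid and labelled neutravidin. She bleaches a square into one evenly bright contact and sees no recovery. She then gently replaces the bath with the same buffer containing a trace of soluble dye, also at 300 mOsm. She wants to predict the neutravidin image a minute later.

Question 1. The usual reading is that bonds showing no recovery will stay where they are. When is that flawed?

Answer. It fails when a hyperosmotic shock drives water into blisters between the membranes. Bleaching tests thermal motion alone, while blisters stretch lipid-anchored bonds and push them aside, leaving dark holes even in crowded contacts. This requires an osmotic pressure jump above roughly c√(k·kBT), where c is bond density, k is stiffness and kBT is thermal energy.

Question 2. Does this bath exchange supply such a load?

Answer. It does not. The vesicle interior and both baths are at 300 mOsm, and the buffer is the same, so the jump is essentially zero. Nothing drives water into the gap to stretch the bonds.

Question 3. What should she predict and measure?

Answer. She should take the bleach result at face value. The square will remain dark, and the rest of the contact will keep its area and even brightness. An ordinary comparison of background-subtracted images before and after the exchange is sufficient.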